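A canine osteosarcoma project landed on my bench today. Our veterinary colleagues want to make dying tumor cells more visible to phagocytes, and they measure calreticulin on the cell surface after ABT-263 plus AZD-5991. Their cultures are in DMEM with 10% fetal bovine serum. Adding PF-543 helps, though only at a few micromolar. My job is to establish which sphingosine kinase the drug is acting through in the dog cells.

What does that dose really tell me? In human cells, PF-543 engages SphK1 at low nanomolar concentrations and SphK2 at about 1.25–2.5 µM, so SphK2 is tempting. Yet that argument assumes that stopping the enzyme deprives cells of its product. Serum carries sphingosine-1-phosphate (S1P), which acts on surface receptors and can enter cells. The medium could be covering for a fully inhibited SphK1. Showing that the drug reaches the enzyme would not settle this, and a knockout could be covered in the same way. I need to remove the outside supply from the start.

First, I will plate in complete medium for 24 hours, rinse, and give every treatment in 5% delipidated FBS. Sister wells will get 5% ordinary FBS, from the same lot if possible.

Second, I need a submaximal stimulus in each medium, because lipid removal may sensitize the cells. In delipidated serum I will begin near 0.25 µM ABT-263 plus 0.125 µM AZD-5991 and adjust for this line.

Third, I will titrate PF-543 with and without the stimulus, co-treating for 20–24 hours. My main comparison is 100 nM, and I will count 5 µM as nonselective.

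Fourth, within each medium, I will divide calreticulin with stimulus plus inhibitor by calreticulin with stimulus alone.

A ratio reliably above one at 100 nM in delipidated serum would support SphK1 inhibition being enough under those conditions. If micromolar drug is still required, and I have confirmed that canine SphK1 is inhibited at the low dose, SphK2 or an off-target action becomes more likely.

The basis for this is only one human cell line, and delipidation also removes other lipids and may alter free drug levels. I will therefore measure S1P in our ordinary medium and add that much back on albumin, which should suppress the nanomolar effect if S1P is responsible. Genetic confirmation will also go in delipidated serum. For now, the isoform stays unassigned.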